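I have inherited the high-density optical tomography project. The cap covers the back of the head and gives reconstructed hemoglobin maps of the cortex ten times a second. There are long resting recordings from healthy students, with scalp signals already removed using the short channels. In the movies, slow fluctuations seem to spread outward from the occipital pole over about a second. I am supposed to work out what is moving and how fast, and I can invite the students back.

My first question should be whether anything moves. The cap measures hemoglobin, so, like BOLD, it sees events through the local vascular response. That response can vary between regions by seconds, against roughly half a second for arterial arrival. One simultaneous neural or blood pressure change could produce this movie, and fitting a velocity would mostly describe which tissue responds slowly.

What I need most is a recording in which I know the trigger was synchronous. I will bring the students back for a wide-field reversing checkerboard, with 6 seconds of stimulation and 24 of rest, and use the same hemoglobin measure throughout.

For the resting map, I will keep 0.01–0.1 Hz. My sampling is already finer than the 0.2 seconds I need. Each voxel gets the shift τ, up to 6 seconds either way, at which corr[voxel(t+τ), cortical mean(t)] peaks. I will start with a cutoff near 0.3 and check it against an autocorrelation-adjusted null of the same duration, so that I don't trace paths through noise.

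For the checkerboard map, the reference becomes the activated patch's mean. If the resting recordings support it, I will also run spatial and then temporal independent component analysis and time each network's voxels against that network's signal. Then I will center the maps, correlate each with the resting map where both are valid, and test the Fisher z values across students.

Agreement would mean that the apparent spread requires no traveling source. Subtracting the common signal would not rescue a neural interpretation, because network signals are delayed by the same vessels. I would first have to correct regional timing, approximately, with the resting lag map.

I am borrowing this reasoning from a small and contested fMRI literature, and my cap sees only part of the cortex, so the check matters. Even with a match, I will write "most likely response timing," since late arrival and slow response probably go together.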